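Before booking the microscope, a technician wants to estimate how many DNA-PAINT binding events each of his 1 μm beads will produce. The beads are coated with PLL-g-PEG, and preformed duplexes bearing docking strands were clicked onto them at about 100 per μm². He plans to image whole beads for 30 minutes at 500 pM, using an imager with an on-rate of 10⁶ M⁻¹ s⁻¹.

The expected total follows from the number of sites and the visits each receives.

A sphere of diameter d has area πd², so each bead offers 3.14 μm². Multiplying by the stated density gives N ≈ 310 strands.

Equating strands with usable sites can fail badly when streptavidin beads are saturated with biotinylated linker and docking strands are hybridized afterward. Accessible sites can then fall about a thousandfold below nominal capacity, and must be found by counting events and inverting a kinetic simulation. Here, however, the duplexes were formed first and clicked onto PLL-g-PEG, a preparation that yields roughly the expected number. They also sit about 100 nm apart, leaving imagers ample room. The ordinary density estimate is appropriate.

Each site binds imager at k_on × c = 5 × 10⁻⁴ s⁻¹. Over 1,800 seconds, that amounts to 0.9 visits. Multiplying by N predicts about 280 events per bead, or one every six seconds or so.

He can book the session with those settings, and his first movie will show whether spots are comfortably separated.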